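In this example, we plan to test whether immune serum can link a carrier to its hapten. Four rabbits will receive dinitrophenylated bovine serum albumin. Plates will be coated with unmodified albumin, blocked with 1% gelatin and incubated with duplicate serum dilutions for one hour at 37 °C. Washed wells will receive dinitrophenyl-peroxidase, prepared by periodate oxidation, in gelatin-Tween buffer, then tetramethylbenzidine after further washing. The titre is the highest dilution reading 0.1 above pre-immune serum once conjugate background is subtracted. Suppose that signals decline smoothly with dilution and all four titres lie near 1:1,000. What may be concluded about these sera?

The dinitrophenyl-peroxidase conjugate could give colour without being recognised as a hapten, because dinitrophenyl groups are hydrophobic and periodate oxidation can leave reactive aldehydes. However, sticking to albumin, gelatin or plastic is included in the conjugate background, which is subtracted, and gelatin-Tween buffer keeps it low. Sticking to ordinary serum proteins, or recognition of peroxidase by natural antibodies, would also occur with pre-immune serum.

To explain these titres, the unwanted binding would have to appear after immunisation in all four rabbits and persist to about a thousandfold dilution. The rabbits never received peroxidase, whereas they did receive a strongly immunogenic hapten, so recognition of dinitrophenyl is much the likelier explanation. The smooth decline with dilution also fits a titratable serum activity.

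We conclude that all four immune sera can link albumin to dinitrophenyl, with titres of about 1:1,000. This establishes the linking activity of the sera, as the experiment intended, without specifying which molecular species forms the bridge.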